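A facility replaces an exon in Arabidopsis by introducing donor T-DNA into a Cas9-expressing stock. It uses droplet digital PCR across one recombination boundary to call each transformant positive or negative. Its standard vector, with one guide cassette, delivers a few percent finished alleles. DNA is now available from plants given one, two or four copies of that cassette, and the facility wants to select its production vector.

A boundary assay reports on one end of a repair event, however accurately the droplets are counted. Let J be the fraction of plants passing it, and q the fraction of those with a complete, correct replacement. Useful yield is p = Jq.

For two vectors, p₂/p₁ = (J₂/J₁)(q₂/q₁). Ranking by J thus assumes that q stays constant. When a guide is already efficient, further cassettes may bring no extra cleavage while q drops. If J holds and q falls to a third, the droplets show a tie, although the required screen, about 3/p plants, has tripled.

It follows that p must be measured directly. Amplify from outside both homology arms, confirm the full-length replacement by sequencing, and divide confirmed plants by all transformants tested. Test the trend across cassette numbers, and retain one cassette unless p improves. Added cassettes are more promising where a lone guide targets poorly.

The decline rests on few loci, its mechanism is unproven, and other laboratories report mixed outcomes. Use the stored DNA to check it here.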